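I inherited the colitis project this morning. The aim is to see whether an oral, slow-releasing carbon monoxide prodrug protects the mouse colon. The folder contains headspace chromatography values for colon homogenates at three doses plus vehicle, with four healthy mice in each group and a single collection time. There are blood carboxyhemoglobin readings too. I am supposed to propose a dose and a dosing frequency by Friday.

My first instinct is to pick whatever raises colon CO. But the vial also receives all the CO that the tissue held anyway, and a brief trickle from the prodrug could work without showing above that. Using n = 16×(SD/difference)², I would need 16 mice per group to detect even a full standard deviation. With four, a flat result cannot tell me that delivery failed.

So I need to measure protection itself. I'll use healthy mice for tolerability and carboxyhemoglobin, then propose a colitis pilot starting at about six per group. Each dose gets its own CO-depleted control, since the leftover molecule might affect inflammation. Daily and alternate-day dosing will run together with matched totals.

I'll fix the endpoint and the smallest useful benefit first. The lowest tolerated dose that improves the disease activity course by that much, with a 95% interval excluding zero, goes forward, subject to blinded histology.

I'm borrowing from limited cancer work, and oral delivery may differ. I'll plot colon CO against response before giving it any say.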